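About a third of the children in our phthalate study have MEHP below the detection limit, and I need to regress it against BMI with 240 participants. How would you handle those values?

I'd use multiple imputation from a left-censored lognormal model. With a third of values missing, substituting LOD/√2 can bias both the slope and its standard error.

Impute log MEHP below the detection limit, including BMI, all regression covariates and urinary dilution as predictors. Add MEHHP and MEOHP if measured, since they predict MEHP well. Generate about 40 datasets and pool with Rubin's rules. If MEHP is your outcome, simply use Tobit regression on log MEHP.

Use age- and sex-specific BMI z-scores, and preferably specific gravity for dilution, because creatinine tracks muscle mass. As a sensitivity check, compare non-detects with detects split at their median.

Ask the lab first for any instrument readings below the limit, as these can be used directly, although zeros and negatives complicate logging.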